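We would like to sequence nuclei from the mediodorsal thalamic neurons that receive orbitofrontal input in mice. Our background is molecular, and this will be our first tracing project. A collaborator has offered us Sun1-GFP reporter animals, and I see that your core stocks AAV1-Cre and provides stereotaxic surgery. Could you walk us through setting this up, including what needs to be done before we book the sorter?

The labeling strategy needs settling first, because AAV1-Cre in orbitofrontal cortex (OFC) won't mark only the cells you want. It crosses to postsynaptic neurons but also travels backward along axons, and mediodorsal thalamus (MD) projects heavily to OFC. Your GFP nuclei would mix recipient and projecting neurons, and neither sorting nor sequencing would reveal the route.

These populations overlap considerably, so if OFC-connected MD neurons would answer your question, I'd proceed and describe them that way. AAVretro-Cre is better if you want a population defined cleanly by its projection to OFC. If receiving input is essential, use Patch-seq on MD cells that respond to optogenetic stimulation of OFC axons, accepting much lower throughput.

Start with animal protocol approval and the transfer, and confirm that the mice carry Cre-dependent Sun1-GFP without a Cre driver. Then pilot three or four adults with 100 to 200 nL of AAV1-hSyn-Cre at about 1 × 10^13 vg/mL. Starting coordinates from bregma are AP +2.6, ML 1.2 and DV −2.5 mm. Inject at 30 to 50 nL/min and wait 10 minutes before withdrawing. At three to four weeks, section both regions to confirm placement and count GFP nuclei in MD.

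Next, rehearse the preparation on two more injected mice. Dissect MD from chilled 300 to 500 µm slices, keeping clear of the nearby submedius nucleus, which also connects with OFC. Dounce in cold lysis buffer with RNase inhibitor, filter, add DAPI, and check on a cytometer, using an uninjected littermate to set the GFP gate. Collect into BSA-coated tubes, since small samples are easily lost on plastic.

Book the sorter once you have intact singlets, a distinct GFP population and a measured yield per mouse. For droplet sequencing, pool enough mice to sort roughly 20,000 nuclei per sample, with at least three independent pools. Keep the GFP-negative nuclei for comparison, remembering that they include connected cells the virus missed.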